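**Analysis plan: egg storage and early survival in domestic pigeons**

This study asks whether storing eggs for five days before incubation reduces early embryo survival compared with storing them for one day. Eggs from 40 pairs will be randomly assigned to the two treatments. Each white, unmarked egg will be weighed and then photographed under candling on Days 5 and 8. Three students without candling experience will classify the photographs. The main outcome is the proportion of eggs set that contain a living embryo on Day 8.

Most people would begin by scoring vessels as life and a blood ring as death, and we will do so. That rule can overcount deaths when pigmented or spotted shells conceal vessels, in which case novices are better directed to the sharpness of the air-cell boundary. These pigeon shells are white and unmarked, and vessels show readily at both ages, so no substitute is needed.

**Preparation.** We will fix the lamp and camera settings and photograph two sides of each egg in darkness. Students will train on reference images of the same ages from eggs outside the study. Study images will be coded and shuffled to conceal treatment.

**Scoring.** Each student will work alone. An embryo with a branching vascular network will be scored alive. A blood ring or a disintegrating network will be scored dead. An egg showing only yolk will be scored undeveloped. Images will be checked for focus at capture and retaken if necessary.

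**Verification.** The majority score will stand unless direct inspection overturns it. On Day 8, an experienced candler who is unaware of treatment will inspect disputed eggs, all eggs scored dead or undeveloped, and a random sample of the rest. Confirmed failures will be opened to help distinguish infertility from very early death. We will report Fleiss' kappa among the students and the number of scores overturned.

**Estimation.** For each treatment, we will divide the number of living embryos on Day 8 by the number of eggs set. We will fit a logistic regression with storage duration as a fixed effect and parental pair as a random intercept, and report the odds ratio with its 95% confidence interval. Each egg will contribute one outcome.

**Secondary analyses.** We will repeat the model with only the eggs judged fertile, and use the Day 5 scores to describe when losses occurred.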